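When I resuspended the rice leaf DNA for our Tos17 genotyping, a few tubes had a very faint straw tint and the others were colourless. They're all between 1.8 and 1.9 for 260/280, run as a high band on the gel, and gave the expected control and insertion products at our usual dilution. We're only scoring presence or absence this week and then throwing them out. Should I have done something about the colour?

No, there was nothing you needed to do. A faint straw tint is common in rice leaf DNA, and is usually a trace of oxidised phenolics or leaf pigment that came down with the pellet. It varies between tubes with leaf age, the amount of tissue and how quickly it got into the buffer.

The only concern for your purpose would be PCR inhibition, and you've already tested that by getting the expected control and insertion products at your usual dilution. The ratios and the high band on the gel are reassuring too. A cleanup would just cost you time and some DNA.

Go ahead and score them, keeping the tubes in the fridge for the week. As with any prep, only call an insertion absent when that sample's control has amplified. If one does come up weak in a later run, dilute it another five to ten times and repeat it.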